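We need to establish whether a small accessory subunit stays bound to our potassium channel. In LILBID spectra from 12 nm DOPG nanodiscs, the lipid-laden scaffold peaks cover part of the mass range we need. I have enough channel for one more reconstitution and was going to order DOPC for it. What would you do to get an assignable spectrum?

The usual move is to swap anionic lipid for PC, but charge does not increase scaffold retention. Dioleoyl PC, PG and PS leave similar loads, and shorter PC stays high. Try dimyristoyl PG, which should roughly halve the load. A smaller scaffold helps further if your channel fits.

Evidence beyond empty discs is lacking, so spend your protein last. First compare homogeneous empty DOPG and dimyristoyl PG discs at one laser energy. If the monomer peak narrows, reconstitute, and confirm channel activity before interpreting subunit binding.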